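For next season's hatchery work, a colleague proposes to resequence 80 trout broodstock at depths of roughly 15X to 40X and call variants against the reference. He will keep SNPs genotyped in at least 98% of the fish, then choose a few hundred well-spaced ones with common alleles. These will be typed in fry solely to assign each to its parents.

This filter suits the job. Near-complete calling would deserve scrutiny if he were estimating nucleotide diversity or divergence, because in individually called haploid fly genomes it strips out variable sites and biases those estimates downward. His SNPs will serve only for parentage, which depends on reliable genotypes at informative markers in every candidate parent. Leaving other variants out does not alter inheritance at the chosen ones, whereas missing parental genotypes would weaken assignments. He should keep the 98% requirement and proceed as planned.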